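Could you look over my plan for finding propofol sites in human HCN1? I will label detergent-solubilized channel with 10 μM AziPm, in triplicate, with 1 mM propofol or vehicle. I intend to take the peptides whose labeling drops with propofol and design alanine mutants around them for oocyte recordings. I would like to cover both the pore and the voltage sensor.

Pursue those protected peptides first, but keep the others. In this preparation, excess propofol does not clearly reduce AziPm labeling of pore helix S6, yet independent structural and mutational evidence places a probable propofol site beside that adduct. Your rule would lose it. Whether the adduct reports propofol binding or merely nearby probe sticking remains unsettled. List reproducible, unprotected adducts as unresolved, and advance any with independent support for a nearby pocket. For S6, include the pocket residues one to two helical turns from the adduct in your mutant panel.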